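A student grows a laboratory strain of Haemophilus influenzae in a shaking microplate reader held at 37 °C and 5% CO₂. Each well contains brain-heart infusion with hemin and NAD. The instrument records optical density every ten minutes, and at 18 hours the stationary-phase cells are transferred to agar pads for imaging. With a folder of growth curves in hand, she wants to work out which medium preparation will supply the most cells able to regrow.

The natural first move is to pick the steepest curve among broths near neutral pH. To see why that falls short, follow a well through the night.

1. The live count at transfer equals the peak live count multiplied by the fraction surviving until transfer. Early growth rate fixes neither term.
2. Dead cells still scatter light, so a steady optical plateau can hide falling survival.
3. Growth releases acid, and the cells then spend hours in it. Extra base at the outset should therefore help, provided that it permits growth. This is the probable mechanism.
4. This organism grows well from pH 9.0, so the search should reach that far. In tubes, the expected gain over pH 7.5 is roughly fourfold, though microplates need their own check.

It follows that she should select by live count at transfer. She should adjust autoclaved broth with NaOH to pH 7.5, 8.5 and 9.0, filter it, add fresh supplements and seed the wells equally. After 18 hours, she plates dilutions and calculates CFU/ml = colonies × dilution factor ÷ ml plated. The highest average over three separate days identifies the broth to use.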